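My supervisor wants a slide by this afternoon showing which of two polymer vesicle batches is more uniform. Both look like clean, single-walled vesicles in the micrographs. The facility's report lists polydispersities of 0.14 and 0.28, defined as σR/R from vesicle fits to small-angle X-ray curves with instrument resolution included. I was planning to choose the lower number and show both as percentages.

These numbers arise from X-ray fringes, which fade as vesicle radii become more varied. I would hesitate over indices from dynamic light scattering, where aggregates and intensity weighting can disguise breadth or swap the order of batches. Here, though, the report already gives fitted radius spreads, and the images support the vesicle model. I can go ahead with the lower number. My slide will show the first batch as relatively narrow at 14% and the second as broad at 28%, with a caption identifying both as fitted values.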